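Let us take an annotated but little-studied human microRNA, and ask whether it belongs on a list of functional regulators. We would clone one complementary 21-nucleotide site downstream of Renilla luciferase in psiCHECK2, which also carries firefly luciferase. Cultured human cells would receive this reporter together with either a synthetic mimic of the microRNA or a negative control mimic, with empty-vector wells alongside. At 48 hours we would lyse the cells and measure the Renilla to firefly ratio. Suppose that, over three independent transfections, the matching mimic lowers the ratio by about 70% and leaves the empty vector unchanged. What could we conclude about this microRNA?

Follow the small RNA from its source. Here it comes from a synthesiser, so it skips transcription, Drosha cleavage, export and Dicer processing, the steps at which a doubtful annotation would fail. Much of the transfected duplex stays in endosomes, but enough reaches Argonaute to far exceed most native microRNAs. The passenger strand is discarded, often helped by chemical modification, and the guide meets a perfectly complementary site. AGO2 slices that message, Renilla falls, and firefly is spared.

Could the drop instead reflect toxicity or an effect on the luciferases? That would have to spare the empty vector, so it is unlikely. The serious problem is that almost any loadable 21-nucleotide sequence, even an invented one, could give this result. Natural targets mostly use weaker seed pairing, which needs substantial microRNA abundance.

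You could conclude that the mimic works as an siRNA against its matching site, but that doesn't earn the microRNA a place on the list. To test the native molecule, compare the sensor with a mutated-site version without mimic, in cells expressing the candidate, and see whether an inhibitor or knockout relieves repression. Then look for Argonaute loading and derepression of natural targets.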